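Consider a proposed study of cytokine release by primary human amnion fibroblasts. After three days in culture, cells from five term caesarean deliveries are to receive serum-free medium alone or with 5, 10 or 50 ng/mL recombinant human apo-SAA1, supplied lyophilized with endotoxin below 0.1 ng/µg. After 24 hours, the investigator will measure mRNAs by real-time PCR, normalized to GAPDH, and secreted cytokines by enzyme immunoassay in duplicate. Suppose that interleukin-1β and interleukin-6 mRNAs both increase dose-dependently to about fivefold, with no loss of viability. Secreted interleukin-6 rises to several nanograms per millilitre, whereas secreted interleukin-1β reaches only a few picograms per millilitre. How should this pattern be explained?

Equal fold increases in mRNA need not give equal amounts of secreted protein. Interleukin-1β mRNA may start from a much lower baseline, and the two cytokines leave the cell by different routes. Interleukin-6 has a signal peptide and is secreted as it is made. Interleukin-1β lacks one and accumulates as a cytosolic precursor. Its efficient release generally requires inflammasome activation, cleavage by caspase-1, and gasdermin D pores or cell lysis. Fibroblasts usually have little of this activity, and these cells remain viable.

Endotoxin in the recombinant protein could in principle induce both genes, but the highest dose supplies less than 5 pg/mL. That is very unlikely to drive this response in fibroblasts, especially without serum to provide LPS-binding protein and soluble CD14.

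The pattern is therefore best explained by SAA1 inducing both genes without substantially activating interleukin-1β processing and release. Interleukin-6 is exported freely, while whatever pro-interleukin-1β is made stays mostly inside the cells.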